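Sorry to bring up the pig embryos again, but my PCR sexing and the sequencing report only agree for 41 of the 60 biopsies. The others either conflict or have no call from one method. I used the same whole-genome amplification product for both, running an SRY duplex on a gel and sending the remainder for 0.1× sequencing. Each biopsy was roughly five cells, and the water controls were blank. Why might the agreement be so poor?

My best bet is uneven amplification from so few cells. SRY is one small target and can drop out, whereas 0.1× sequencing averages across whole chromosomes. Separate the 19 into no-calls and true conflicts, then look for these patterns:

1. PCR female but sequencing male suggests SRY dropout. Retest with a multicopy Y target.
2. A missing control band, low mapping or erratic autosomal coverage suggests a lost biopsy or poor amplification, which needs a new biopsy. If only the gel failed, dilute the product 1:20 to 1:100, since excess template inhibits PCR.
3. PCR male but sequencing female or ambiguous suggests stray sperm or maternal cumulus cells, which water controls won't reveal. Strip and wash embryos thoroughly, and include a final-wash blank. In IVF embryos, polyspermy can also give intermediate ratios.
4. Even coverage without a sequencing call suggests unsuitable thresholds. Plot X/autosome ratio against Y-specific read fraction, excluding the pseudoautosomal region, and call from the clusters.

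Start with that plot and the coverage profiles, as they cost nothing. Then repeat the PCR on the 19 if any product can be returned. Next time, amplify five-cell samples of known sex alongside, and transfer biopsies in the smallest volume possible. Where conflicts remain, trust a clean sequencing profile over an absent band.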